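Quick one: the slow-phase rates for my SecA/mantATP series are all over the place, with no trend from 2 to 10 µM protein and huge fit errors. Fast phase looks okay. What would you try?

My best bet is that the slow phase is too small or too incompletely recorded for the fit to define it. The lack of a trend may be real, since a step after binding can already be saturated at 2 µM.

Record for at least five slow half-lives on a logarithmic time base, starting with 200 seconds, and average five or more shots. Run mantATP against buffer for the same duration, and narrow the excitation slits if you see bleaching. Then fit the series globally with one shared slow rate. Flat residuals would mean a single rate describes the data adequately.

If the amplitude shrinks or changes sign at lower protein, where less product stays bound, hydrolysis and mantADP release may be offsetting a slow rise. That's less likely with SecA, which usually binds ADP tightly. To check, try mantATPγS at 2 and 10 µM SecA, keeping nucleotide at about 0.2 µM. A clean slow phase there points to turnover as the complication.

SecA also tends to purify with ADP bound, so some binding may have to wait for its release. Check a deproteinized sample for absorbance at 260 nm, and if necessary treat the stock with EDTA, desalt and restore magnesium.

If the phase still won't fit, report the fast rates and measure mantADP release separately by chasing with 1 mM unlabeled ADP.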